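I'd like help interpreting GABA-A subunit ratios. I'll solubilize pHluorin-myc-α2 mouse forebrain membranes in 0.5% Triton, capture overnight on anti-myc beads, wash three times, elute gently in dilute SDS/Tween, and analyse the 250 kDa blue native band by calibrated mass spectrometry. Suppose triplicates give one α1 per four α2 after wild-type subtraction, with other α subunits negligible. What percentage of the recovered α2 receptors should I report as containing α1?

I need to convert subunits into receptors. A conventional pentamer has two α positions, and every specifically captured receptor has at least one tagged α2. Two α1 and eight α2 therefore make five receptors: two α1/α2 and three α2/α2.

Could separate α1 receptors have hitchhiked on tagged ones? Wild-type subtraction would miss that, because it requires the bait. However, two joined pentamers would run at roughly 500 kDa or more. A passenger would have to stay attached through Triton, roughly 16 hours of dilute incubation and three washes, then detach during elution or electrophoresis. Dilute SDS could release some, but loose contacts lasting minutes would be long gone, and scaffold-bound clusters tend to remain insoluble. To lower the answer from 40% to 30%, passengers would have to supply about 30% of all the α1 in the band, which seems unlikely.

I also wonder about the tags. Each pHluorin adds roughly 27 kDa, so singly and doubly tagged receptors differ by about a tenth in mass, and I would excise the whole band. Two tags could also improve capture, especially on nearly saturated beads, but that affects extrapolation to the brain and leaves the composition of the recovered material correctly measured.

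I would report that about 40% of the recovered α2-containing receptors in the 250 kDa band also contain α1, with about 60% containing two α2. This assumes two α subunits per pentamer and a molar ratio that counts all α2.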